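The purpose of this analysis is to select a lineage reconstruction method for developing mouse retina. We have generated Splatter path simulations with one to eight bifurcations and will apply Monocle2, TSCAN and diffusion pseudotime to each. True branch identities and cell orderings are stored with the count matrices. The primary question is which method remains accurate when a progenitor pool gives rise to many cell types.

Simulated counts need not preserve their labelled tree. As Splatter adds bifurcations, non-adjacent segments increasingly touch, which penalizes methods unevenly and confounds a simple accuracy trend. We will therefore first calculate the proportion of nearest-neighbour edges connecting branches with no branchpoint in common, before and after embedding. Because this index is unvalidated, we will confirm it visually. The primary ranking will use only levels where those edges are rare, with the remainder reported separately. We will name a winner only if its advantage recurs on PROSSTT trees screened the same way.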